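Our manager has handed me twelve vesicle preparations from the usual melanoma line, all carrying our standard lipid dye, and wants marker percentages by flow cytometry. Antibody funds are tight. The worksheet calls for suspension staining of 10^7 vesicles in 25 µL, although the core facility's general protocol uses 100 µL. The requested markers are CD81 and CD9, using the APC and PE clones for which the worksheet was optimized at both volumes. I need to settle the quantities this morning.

A quarter-size stain gives me pause when CD63 is being scored. With vesicle number and antibody concentration held constant, that marker can lose around three quarters of its apparent positives, and doubling the antibody may not bring them back. Volume sensitivity belongs to the individual marker and reagent, however. This request covers only CD81 and CD9, which tolerate 25 µL in this system, and the clones, conjugates, dye and vesicle source are the ones the worksheet was built for. I can follow it as written.

CD81 at 5 µg/mL takes 5 × 25 = 125 ng per tube, and CD9 at 2.5 µg/mL takes 62.5 ng. Twelve preparations therefore need 1,500 ng and 750 ng, plus a little for controls and pipetting loss.

I will mix the tubes for 45 minutes at room temperature away from light, clear unbound antibody on 300 kDa filters, and trigger on the lipid dye. With gates set on concentration-matched isotypes and the routine controls passing, I will report the percentages as measured.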